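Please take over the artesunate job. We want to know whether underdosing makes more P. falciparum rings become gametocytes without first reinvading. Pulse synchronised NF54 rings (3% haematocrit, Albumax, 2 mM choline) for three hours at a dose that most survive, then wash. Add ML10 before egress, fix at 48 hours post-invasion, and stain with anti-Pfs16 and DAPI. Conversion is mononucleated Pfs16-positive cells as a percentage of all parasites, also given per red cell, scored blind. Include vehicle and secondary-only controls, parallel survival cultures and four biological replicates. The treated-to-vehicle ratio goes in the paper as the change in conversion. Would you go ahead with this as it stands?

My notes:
I need the ratio to mean that rings changed fate within this cycle. Could second-generation parasites sneak in? ML10 blocks egress, and it goes on before schizonts rupture, so that route is closed. Could artesunate simply kill asexual rings preferentially and enrich existing sexual ones? That would raise the percentage, but not the count per red cell, and I have survival cultures too. Choline will keep baseline conversion low, which means plenty of counting, but it is in both arms and leaves room for an increase.

What bothers me is how a cell earns a positive score. It must have enough Pfs16 to see and still have one nucleus at 48 hours. In vehicle that works nicely, because asexual parasites have become schizonts and are excluded whatever their staining. But rings surviving artesunate often stall or lag by many hours. In the treated arm, a single nucleus therefore no longer argues for sexual development, and everything rests on Pfs16. Any weak or stress-related signal in a stalled asexual cell would count as conversion. The secondary-only control cannot reveal that.

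The delay also cuts the other way. Pfs16 protein takes roughly a day or more after invasion to become detectable, so real gametocytes held back by the drug could still be negative when I fix. Counting per red cell repairs neither error, and survival cultures can look healthy after a temporary pause. Four blind replicates would reproduce the bias faithfully. With a low baseline, misclassifying even one parasite in a hundred could move the ratio substantially.

I won't run it unchanged. I think some delay is very likely, though its effect on the ratio remains a risk of unknown direction. I'll keep part of each culture going with reinvasion continuously blocked, fix again at about 96 and 120 hours, and count Pfs16-positive cells with unmistakable stage II or later morphology per red cell. The paper gets that ratio, provided the counts have levelled off.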